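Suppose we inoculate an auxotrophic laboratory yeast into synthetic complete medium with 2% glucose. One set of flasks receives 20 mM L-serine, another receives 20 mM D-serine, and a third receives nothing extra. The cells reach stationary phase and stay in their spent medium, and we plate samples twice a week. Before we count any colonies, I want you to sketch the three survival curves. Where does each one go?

Draw L-serine surviving longest, untreated dying first, and D-serine between them. Many of you put D on top of untreated, since it cannot replace L-serine as a nutrient. But you have eliminated only one way it could act. Expect no D benefit at 5 mM, then a benefit that stays roughly level from 10 to 30 mM while the L benefit keeps climbing. At 10 mM, D helps without even shifting the pH. Its mechanism is unknown, and L might share it.

So make three subtractions of mean lifespan, each with a confidence interval. L minus untreated is the total benefit. D minus untreated tells you whether your control does anything. L minus D is the stereospecific advantage, and if you call that the total, you shortchange L-serine.

Repeat those subtractions at 5, 10 and 30 mM, and test any pathway mutant across the doses too. This ordering rests on one strain in one medium, so let your own dose series tell you where D starts working.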